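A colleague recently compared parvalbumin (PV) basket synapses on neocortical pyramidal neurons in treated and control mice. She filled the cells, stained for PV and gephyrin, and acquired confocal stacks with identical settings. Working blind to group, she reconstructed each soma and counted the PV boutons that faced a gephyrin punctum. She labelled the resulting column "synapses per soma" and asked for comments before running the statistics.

The blinding is sound, but that column measures only gephyrin-positive contacts. Expect gephyrin to be undetectable at around 20–35% of true inhibitory synapses on these somata. Among confocal appositions viewed with an intrabody, the share can reach about 60%, including some bystanders. Because positive boutons are nearly twice the volume, her rule also selects large terminals. A treatment affecting gephyrin alone could appear to alter synapse number.

She should repeat the staining with VGAT and GABA-A receptor α1 added. Keeping gephyrin out of view, she should mark all PV/VGAT boutons on the soma, then confirm those with receptor at the interface. Touch alone would admit terminals serving neighbouring cells. Distance limits need testing against shifted channels, and the size cutoff should be varied. Gephyrin is recorded last, through every plane.

Her table should give appositions, confirmed synapses and the gephyrin-positive fraction for each cell and animal. The evidence is limited and not consistent across labs, so she should examine some negative contacts by serial electron microscopy in her own tissue.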